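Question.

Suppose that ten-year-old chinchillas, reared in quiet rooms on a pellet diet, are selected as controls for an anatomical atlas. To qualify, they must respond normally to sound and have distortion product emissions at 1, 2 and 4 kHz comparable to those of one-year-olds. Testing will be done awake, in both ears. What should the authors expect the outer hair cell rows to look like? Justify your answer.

Model answer. The animals qualify by measures that combine the work of many cells. Where a subset can generate the entire normal response, such measures are blind to the loss of the others. For example, a mouse brain region can stain nearly normally for a receptor's RNA, and support normal behaviour, while many of its neurons lack that receptor's currents. The expressing cells probably mask them.

Here the emission is analogous to the stain, and the response to sound to the behavioural task. Expecting three complete rows may therefore be too optimistic, and the atlas could present depleted ears as its intact standard.

Maintained emissions do not establish that the cells are there. In old mice that hear well, they can coexist with the loss of roughly half to three quarters of the outer hair cells at the nominally matching place, starting from the apex. The explanation remains open, and neither the amount nor the pattern can be assumed for chinchillas. The authors should allow for large gaps and check, using whole mounts labelled with phalloidin and a hair cell marker. They should count 100-micrometre segments in every turn, and divide each density by the mean for one-year-olds at that position before calling any region intact.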